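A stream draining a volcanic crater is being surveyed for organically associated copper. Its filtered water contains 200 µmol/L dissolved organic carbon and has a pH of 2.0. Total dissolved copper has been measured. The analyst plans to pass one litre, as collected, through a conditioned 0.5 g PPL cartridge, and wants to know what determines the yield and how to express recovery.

Load the water as collected. Extracted copper equals carbon loaded × fraction of carbon retained × copper per carbon in the extract.

In fresh water near pH 8, the retained fraction is small because the ligands are charged. Lowering the pH to 2 multiplies that term by about four and the last term by about one half, doubling the product.

This stream is already at pH 2.0, so that protonation has happened and no adjustment is needed. Elute normally, subtract the blank, and calculate recovery = extracted copper ÷ (total dissolved copper concentration × volume loaded).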